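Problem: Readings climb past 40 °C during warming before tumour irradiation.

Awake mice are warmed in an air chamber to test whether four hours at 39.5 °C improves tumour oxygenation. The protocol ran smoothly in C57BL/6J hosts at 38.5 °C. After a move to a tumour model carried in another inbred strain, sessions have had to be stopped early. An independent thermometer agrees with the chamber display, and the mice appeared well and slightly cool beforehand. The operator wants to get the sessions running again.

**Immediate action:** Lower the heat. Remove and cool any mouse at 40.5 °C or in distress, and review the stopping rules and increments with your veterinarian before resuming.

**Likely cause:** The setting suits the previous host. Strains can need chamber temperatures about 5 °C apart for an identical body temperature. C58/J, for instance, needs roughly 33.5 °C where C57BL/6J needs 38.5 °C. A low resting temperature does not protect against this.

**Why a small correction may fail:** Dropping to 37.5 °C could leave the air four degrees too warm, and working downward overheats animals at every failed attempt. Subtracting the overshoot is also unreliable. An aborted run never shows the plateau, and the difference between body and air need not be constant across settings.

**Remedy:** Approach the target from well below.

1. Choose two or three mice of the new strain whose transponders have been in place for at least three days.
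2. Restart at about 33.5 °C and 30% humidity.
3. Take readings at five-minute intervals until they flatten, and no more than twenty minutes apart afterwards.
4. Increase by 0.5–1 °C only when readings have flattened short of target. Decrease whenever the hottest animal nears 40 °C, and keep the removal rule in force.
5. Give heated mice and unheated controls 0.5 ml of saline at zero, two and four hours.
6. Guard against rebound hypothermia by ending with 32 °C, 28 °C, 23 °C and room temperature, for twenty minutes apiece. Confirm the return to baseline.
7. Approve the setting when each animal's trace remains between 39 and 40 °C for a full session, and record it with the host strain.

**Limits:** The example settings come from one laboratory's ten-week-old males, measured under the skin, and deeper tissues may be hotter. They are not established for tumour-bearing animals, so confirm yours in mice like those you will treat. Check again after any change of chamber, humidity, age or sex.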